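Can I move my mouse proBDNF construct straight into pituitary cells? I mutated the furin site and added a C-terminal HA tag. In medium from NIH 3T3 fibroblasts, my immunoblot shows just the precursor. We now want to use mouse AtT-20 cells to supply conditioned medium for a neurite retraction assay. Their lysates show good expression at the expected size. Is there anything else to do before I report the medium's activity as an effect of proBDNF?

Blot the AtT-20 conditioned medium for mature protein first. Cell lines carry different proteases, so a mutant that stays intact in fibroblasts may be cut at another site in pituitary cells. Lysates can miss this because they may hold mostly precursor regardless.

Run reduced medium from empty-vector, wild-type and mutant cultures of both lines, and probe for HA. Calculate mature signal divided by mature plus precursor signal, then compare mutant with wild type within each line.

Also scan the whole precursor, including the mature domain, for two arginines separated by two residues. Estimate each candidate's tagged product at 0.11 kDa per residue, plus tag and glycans. A nearby cut could look just like normal maturation. Human GDF15 R193A, for example, still yields mature-sized protein in Caco-2 cells. That evidence is narrow and cannot predict what BDNF will do.

If mature protein persists, try convertase and metalloproteinase inhibitors separately, and test any suspected site with a double mutant that is still secreted. Credit proBDNF only if mature protein is negligible, including after incubation with your neurons.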